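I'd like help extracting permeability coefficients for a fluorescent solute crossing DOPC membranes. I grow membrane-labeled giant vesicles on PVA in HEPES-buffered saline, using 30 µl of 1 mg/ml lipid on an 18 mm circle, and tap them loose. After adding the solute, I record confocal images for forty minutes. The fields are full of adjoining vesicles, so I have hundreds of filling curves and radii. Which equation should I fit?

The usual equation assumes a sphere whose whole surface faces the bath, and your adjoining vesicles break that assumption. Saline makes vesicles swell as crowded hemispheres attached to the film, and tapping detaches them in packs. A vesicle within a pack exchanges solute partly with its neighbors, so its filling rate can give a misleading coefficient. First obtain isolated vesicles by using much less lipid and harvesting with gentle flow.

1. Prepare fresh plasma-cleaned glass, spin coated with 5% PVA of molecular weight near 145,000 and dried at 50°C for 30 minutes.
2. Reduce your lipid about ninefold. Multiply the area in cm² by 1.3 and divide by the stock concentration in mg/ml to get microliters. Your 2.54 cm² circle takes about 3.3 µl, distributed evenly.
3. Allow a minimum of two hours under vacuum, followed by about an hour in 1 ml of saline at room temperature.
4. Check for crowded domes or separate spheres by focusing at the film and a few micrometers up.
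5. Free the vesicles by softly pipetting 200 µl back and forth just above the coating. Avoid tapping and sonication, the latter of which reduces size and introduces tubules and debris.
6. Use a cut tip to deliver them to a chamber blocked for five minutes with 3 mg/ml beta-casein so that they do not burst.
7. Confirm that you have solitary, defect-free vesicles spanning roughly 10–100 µm. The suggested load has only qualitative support, so decrease it and guard against bumps if packs recur. Handle more gently if you find small vesicles or tubules.

Then repeat the recording. With constant outside concentration and fluorescence proportional to concentration, fit each background-corrected inside-to-outside ratio to 1 − exp(−kt), where t is the time since addition. For a vesicle of radius R, the permeability is P = kR/3.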